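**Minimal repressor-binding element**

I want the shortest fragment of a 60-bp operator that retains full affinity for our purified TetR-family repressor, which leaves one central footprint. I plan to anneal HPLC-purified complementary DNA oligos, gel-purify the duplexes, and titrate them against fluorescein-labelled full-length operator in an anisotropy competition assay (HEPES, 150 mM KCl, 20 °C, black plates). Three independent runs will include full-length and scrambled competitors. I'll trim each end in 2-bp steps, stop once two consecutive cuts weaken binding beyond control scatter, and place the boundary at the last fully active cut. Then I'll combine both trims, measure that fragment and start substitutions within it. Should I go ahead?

The way I could get a misleading boundary here is if shortening changed the state of the DNA, so that I mistook lost duplex for lost protein contacts. TetR-family operators are usually inverted repeats, so each strand may fold into a hairpin, and neither the full-length nor the scrambled competitor would reveal that. However, gel purification should remove hairpins and excess single strands. The likely endpoint, roughly 15 to 30 bp, should also stay paired at 20 °C in 150 mM KCl, even at nanomolar concentrations. End fraying might demand an extra base pair or two, but those legitimately belong in the shortest fragment with full affinity.

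Next I wonder whether tight binding could hide a loss of affinity. Competition assays struggle mainly to rank competitors that bind much more tightly than the probe. These should bind equally or more weakly, and the unlabelled full-length operator provides a direct reference. Any effect of fluorescein on probe binding is shared across the comparisons.

Could the two ends mislead me when trimmed separately? Each series retains the opposite flank, which might supply nonspecific contacts or an alternative site. The single central footprint argues against a separate site, and measuring the doubly trimmed fragment tests for compensation before any substitutions depend on it. Even if that footprint contains two cooperating dimers, cutting into either site should register as weaker competition.

The stopping rule also seems reasonable. Requiring two consecutive weakened cuts protects against one poor duplex preparation, while returning to the last fully active cut avoids overshooting. The steps could leave about one dispensable base pair at each end, which hardly matters for substitution mapping.

I am fairly confident that the remaining risks are small or would show up in measurements already included. I would go ahead as planned.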